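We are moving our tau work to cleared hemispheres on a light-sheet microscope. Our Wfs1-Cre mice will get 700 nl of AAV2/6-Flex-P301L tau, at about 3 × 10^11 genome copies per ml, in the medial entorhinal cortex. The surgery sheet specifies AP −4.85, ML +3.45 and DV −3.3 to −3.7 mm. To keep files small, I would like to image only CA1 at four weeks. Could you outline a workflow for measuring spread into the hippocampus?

Settle on one depth, and widen the scan to include the dentate gyrus and injection site. Wfs1-Cre gives CA1-selective spread only from dorsal placements. At DV −3.3, expect tau in CA1 stratum lacunosum, CA1 pyramidal cells and the subiculum. At DV −3.7, expect dentate tau with weaker CA1 labeling. Your cropped scan would make a deep injection look like poor transfer.

1. Match depth to your question. For early Alzheimer-like spread into CA1, put DV −3.3 on the surgery sheet.

2. Pilot both depths with a Cre-dependent reporter. Co-stain for Wfs1 and reelin, and see whether axons terminate in CA1 stratum lacunosum or the dentate molecular layer. The evidence for the depth effect is thin and establishes neither a ratio nor a sharp boundary. Repeat this calibration if age, volume or serotype changes.

3. Locate each injection's center and ventral extent in the main cohort. Have someone classify placement with the hippocampus masked, and keep dorsal and ventral animals separate.

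4. Outline both subfields in sagittal optical sections from about 0.9 to 3.2 mm lateral, allowing for size changes during clearing. Count somata with at least twice the human tau signal of negative neurons in the same image, and divide by subfield area.

5. Subtract dentate density from CA1 density for each mouse. Expect a positive value dorsally and, less certainly, a negative value ventrally.

6. Verify transfer in companion brains cut conventionally. At one week, tau should remain largely in entorhinal neurons. Since CA1 also expresses Wfs1, use in situ hybridization to find cells making transgene RNA themselves. After dorsal injections, these should be a small minority of tau-positive CA1 cells. The dentate lacks Wfs1, so somatic tau there supports transfer.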